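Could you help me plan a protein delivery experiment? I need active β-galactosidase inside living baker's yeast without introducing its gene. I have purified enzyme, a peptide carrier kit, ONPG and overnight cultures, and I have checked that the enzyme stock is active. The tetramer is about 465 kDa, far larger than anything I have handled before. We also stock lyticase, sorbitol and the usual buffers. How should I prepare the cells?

Leave the lyticase in the freezer. With the cell-penetrating peptide Xfect, even this tetramer enters intact yeast about as well as spheroplasts, so digestion buys you fragile cells with no demonstrated gain. Check your kit, because this may not hold for other carriers.

Buffer deserves your attention first, then culture age.

1. Dilute your overnight cultures into YPD, regrow, and harvest below OD600 1.
2. Wash and resuspend at about 4 × 10⁷ cells/mL in salt-free 10 mM MES, pH 6.0.
3. Complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature.
4. Incubate with cells for an hour at 30°C, then wash with PBS.
5. Remove surface enzyme with 1% trypsin in PBS for five minutes at 37°C. Wash, lyse and assay alongside cells given enzyme without peptide.

In *Candida utilis*, you could expect two to three times the activity of the standard PBS procedure. Your species may differ, so try both buffers at early and mid-log phase. Also assay free enzyme in each, so that faster catalysis isn't mistaken for better delivery.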